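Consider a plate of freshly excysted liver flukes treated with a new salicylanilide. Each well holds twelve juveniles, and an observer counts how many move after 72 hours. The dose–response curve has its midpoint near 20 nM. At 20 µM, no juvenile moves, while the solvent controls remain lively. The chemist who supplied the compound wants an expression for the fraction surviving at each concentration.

Each count arises from three kinds of animal: M moving, P paralysed but alive, and D dead. Their total is N = M + P + D.

The observer measures M/N, but survival is S = (M + P)/N. Equating the two assumes that P = 0. When M = 0, S can lie anywhere from zero to one.

The IC50 cannot narrow this range, because it describes only how M falls with dose. Nor can we assume that P vanishes at high doses, since juveniles can survive for days at about a thousand times that concentration. Recounting movement merely measures M again.

We therefore need a measurement that separates P from D. Living flukes have enzymes that turn fluorescein diacetate green, and intact membranes that exclude red propidium iodide. Wash and stain the same animals, alongside live and killed controls. Green-only animals estimate M + P, giving:

Viability (%) = 100 × green-only animals / animals examined.

List ambiguous animals separately. Without this second measurement, report motility inhibition and leave S undetermined.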